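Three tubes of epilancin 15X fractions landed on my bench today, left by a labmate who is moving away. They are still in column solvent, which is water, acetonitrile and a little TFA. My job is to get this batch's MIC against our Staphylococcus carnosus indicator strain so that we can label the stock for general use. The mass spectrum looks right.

That spectrum can't vouch for the counterion. Simply drying these tubes would leave me the trifluoroacetate salt, which can understate potency even when the anion is too dilute to bother the indicator.

I'll dilute and dry the pool, then take it up in 2 mM HCl, snap-freeze it and lyophilize overnight, three times at minimum. Water comes last, followed by a fresh concentration measurement. I know of no firm figure for the improvement, so I'll keep an untreated aliquot for replicate, equimolar plates if I want to see it myself.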